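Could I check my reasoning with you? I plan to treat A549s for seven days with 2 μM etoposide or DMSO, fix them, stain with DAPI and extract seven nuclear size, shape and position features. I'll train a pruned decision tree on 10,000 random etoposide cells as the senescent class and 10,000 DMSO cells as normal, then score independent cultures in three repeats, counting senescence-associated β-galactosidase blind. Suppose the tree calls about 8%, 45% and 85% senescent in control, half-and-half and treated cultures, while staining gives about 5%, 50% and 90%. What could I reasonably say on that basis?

The first thing I wonder about is the training labels, because treatment is standing in for senescence. Some etoposide cells will have escaped arrest, and some DMSO cells will be spontaneously senescent. Going by the staining, that is roughly 10% of one class and 5% of the other. Would that spoil the tree? With 10,000 cells per class and pruning, each leaf follows its majority, so this much mislabelling should barely move the boundary. It would become serious if a large share of treated cells were not senescent, but 90% staining argues against that. The tree is also being compared with a separate marker in independent cultures, where serious damage to its performance should show.

Next I ask whether the agreement could arise without the two methods picking out the same cells. Both respond to etoposide, and the mixed culture should fall midway almost by arithmetic: I would expect about 46.5% for the tree and 47.5% for staining. The mixture is still useful, because it shows that the calls hold up when both populations share a well. At the extremes, the overlap must also be substantial, since 85% and 90% of the same population share at least 75%. Still, these totals cannot give me an exact per-cell accuracy. Nuclear enlargement can accompany other kinds of damage too, but after seven days of etoposide, with this staining, senescence is the natural reading.

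So I think you can reasonably say that nuclear features from DAPI alone estimate the senescent fraction in etoposide-treated A549 cultures, agreeing with blinded β-galactosidase counts to within about five percentage points across the tested range. The slight compression, reading high in controls and low in treated cultures, is what a modest error rate in each direction would produce. Labelling by treatment was adequate for this purpose. Claims about individual cells, other inducers or other cell lines would need their own validation.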